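When two traits move one score, a group unusual in either can look unusual in the other. I keep finding this in my reading.

In budding yeast, the volume a daughter gains before committing to division is used to judge size control. But gain reflects growth rate as well as time. A slow grower with normal timing gains little and appears to lack a division inhibitor.

In primates, bacterial material in the colon wall is used to judge leakage. Healthy African green monkeys look diseased by macaque standards, although their lining is intact. Their immune cells may simply retain more, though that is untested. The biology is unrelated, but the error of inference is shared.

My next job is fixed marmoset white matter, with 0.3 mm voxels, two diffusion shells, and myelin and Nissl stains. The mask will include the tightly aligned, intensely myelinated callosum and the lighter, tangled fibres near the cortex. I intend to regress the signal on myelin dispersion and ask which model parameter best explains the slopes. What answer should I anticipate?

My high-dispersion voxels will be unusual twice over, being both tangled and short of myelin. Density is my counterpart to growth rate or retention, and anisotropy is the score that both traits move. The slope will contain an axon deficit that I could mistake for the meaning of dispersion itself.

Neither analogy tells me which parameter wins. For that I need to know that the rival patterns differ mostly by a small spherical mean shift, absent under pure dispersion. In macaque, density can supply enough to make extra-axonal space replacing axons the overwhelming favourite. I suspect marmoset will follow, though the evidence is thin.

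I'll plot density against dispersion first. Then I'll fit both metrics from both stains together, centred and with an intercept, and bootstrap voxels for uncertainty. I'll score the joint and single fits side by side, looking for a switch to orientation dispersion and for the mean shift to vanish in both shells.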